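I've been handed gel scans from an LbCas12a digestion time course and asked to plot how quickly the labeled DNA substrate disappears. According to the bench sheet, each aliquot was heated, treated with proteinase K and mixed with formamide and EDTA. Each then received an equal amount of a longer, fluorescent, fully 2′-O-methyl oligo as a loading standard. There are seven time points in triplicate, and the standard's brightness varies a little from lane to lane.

If I plotted raw substrate intensities, I would mistake uneven loading for changes in digestion. I need the standard, so can I trust it?

I would worry if it had been incubated with activated LbCas12a, which cuts fully 2′-O-methyl and phosorothioate oligos alike. For that job I'd want locked nucleic acid at every position, since partial substitution only delays or redirects cleavage. I'd also check its survival on a gel, as anyone should, because findings on protection are scant and inconsistent across labs.

But this standard went in after heat, protease, formamide and EDTA. It never met working enzyme, so I can normalize as usual.

I'll confirm that no bands are saturated, subtract local background, and divide each full-length substrate band by the standard in its lane. Dividing that ratio by the time-zero ratio from the same replicate gives the fraction remaining. Then I'll plot the mean and spread of the triplicates against time. There is no reason to order a different standard or repeat the digestion.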